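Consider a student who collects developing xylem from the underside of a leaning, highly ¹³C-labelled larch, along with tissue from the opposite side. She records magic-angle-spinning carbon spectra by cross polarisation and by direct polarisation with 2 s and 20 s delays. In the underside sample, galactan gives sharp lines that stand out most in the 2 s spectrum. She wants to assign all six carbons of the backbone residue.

Question 1. What would most spectroscopists try first, and why?

They would run direct-polarisation INADEQUATE with fast recycling. The short delay favours mobile carbons that relax quickly and suppresses much of the rigid cellulose, while the correlations identify directly bonded carbons.

Question 2. When does that choice fail, and does it fail here?

It fails when galactan is relatively immobile and disordered, as in severe pine compression wood, where broad lines overlap cellulose. One then records cross-polarisation spin diffusion spectra with 30 ms mixing and subtracts opposite-wood slices at the galactose C4 shifts. Her galactan lines are sharp and favoured at 2 s, however, which shows that the polymer giving them is mobile. The origin of the tissue is no reason to change experiments.

Question 3. How should she obtain the assignment?

She should record the usual INADEQUATE with a delay of about 2 s. Each bonded pair appears at a double-quantum shift equal to the sum of its two shifts. Beginning with C1 at about 105 ppm, she can link successive pairs until she reaches C6 at about 62 ppm. No subtraction is needed.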